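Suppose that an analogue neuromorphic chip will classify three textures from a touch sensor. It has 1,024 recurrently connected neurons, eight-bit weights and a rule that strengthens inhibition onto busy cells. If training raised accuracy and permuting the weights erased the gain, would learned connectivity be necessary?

The permutation alters parts that do two jobs, and such changes can blame one job for the loss of both. Mutations meant to stop the protein ATG2A transferring lipids, for instance, can also weaken its grip on membranes.

These weights both store a pattern and restrain each neuron. In simulations, shuffling can leave heavily driven cells short of inhibition, probably destabilising activity and overstating the pattern's value. Suspect the same on the chip.

A collapse therefore would not establish necessity. Load never-trained random weights from the initial distribution, scale inhibition to the trained excitation/inhibition balance, and turn learning off. Check that rates and correlations are comparable, then refit the classifier. In simulation this can recover nearly the whole gain. If it does on the chip, balance suffices for these textures.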